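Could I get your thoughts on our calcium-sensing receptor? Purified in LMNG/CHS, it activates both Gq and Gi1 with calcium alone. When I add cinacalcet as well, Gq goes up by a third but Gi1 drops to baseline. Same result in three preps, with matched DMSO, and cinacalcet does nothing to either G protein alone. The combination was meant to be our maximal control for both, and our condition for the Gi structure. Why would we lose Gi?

My best bet is that cinacalcet changes how the receptor handles Gi in detergent. Even in LMNG/CHS, a receptor can lose one G protein under one ligand condition with its other responses intact. Three preps and your controls make the effect convincing, and the Gq increase argues against general receptor damage. However, all three share the same detergent, and cinacalcet supports Gi signaling in cells, so I wouldn't call it intrinsic bias yet.

I'd consider three explanations, in this order:

- The cinacalcet-bound receptor couples poorly to Gi without phospholipid. The drug binds within the transmembrane domains, and micelles may distort their active states, though the mechanism is uncertain. Try reconstitution into POPC/POPG nanodiscs with some cholesterol, using a scaffold large enough for the dimer, or 12% bicelles of 2.8:1 DMPC:CHAPSO.
- The combination holds Gi in a complex that recycles slowly. This would look like inhibition in a GTP turnover assay, but could be excellent for your structure.
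- The cinacalcet concentration is too high. It is a lipophilic amine that accumulates in micelles and could disturb coupling without affecting G protein alone. A lower dose should then restore Gi.

Start by titrating cinacalcet from 1 nM to 30 µM at both submaximal and your usual calcium, with Gq alongside. Gi loss that tracks the Gq gain suggests action at the normal allosteric site, whereas loss only at the top suggests a nonspecific effect.

The deciding experiment is to split one prep between detergent and lipid. Test both G proteins with no ligand, each alone and both together, against each environment's own baseline. If Gi returns in lipid, its loss depends on the environment. Loss that persists in lipid and in cells with your construct supports bias.

For the structure, use a receptor pull-down or analytical size exclusion with Gi1, comparing calcium with and without cinacalcet. Run it with your assay nucleotides and separately after apyrase, as you would for grids. Less complex means impaired coupling, while more complex persisting in GTP suggests trapping. Preserved receptor-stimulated GTPγS binding despite low turnover would also support slow recycling.

For now, use saturating calcium alone as the reference for both G proteins, keeping the combination as an extra Gq control. Take cinacalcet forward to grids if it gives a stable Gi complex, using nanodiscs if lipid restores coupling. Keep calcium alone or another positive modulator such as evocalcet as your fallback.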